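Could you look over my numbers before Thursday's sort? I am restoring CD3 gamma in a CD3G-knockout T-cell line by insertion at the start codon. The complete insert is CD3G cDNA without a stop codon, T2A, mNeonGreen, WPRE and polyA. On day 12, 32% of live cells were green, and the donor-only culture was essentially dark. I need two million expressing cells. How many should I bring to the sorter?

You can plan directly from your green fraction. The design that calls for suspicion has a separate promoter driving the reporter just downstream of the cDNA. There, cells can fluoresce brightly while the native promoter produces almost none of the intended protein. Your insert has one reading frame and no promoter of its own. Ribosomes translate CD3 gamma before reaching mNeonGreen, so green cells are a sound guide to expression. The dark donor-only culture also argues against signal from unintegrated vector.

Divide two million by 0.32, which gives 6.25 million live cells before losses. Then divide by your sorter's usual recovery. If you normally recover about half, bring about 13 million.

On the day, gate live single cells, set the green threshold with unedited cells, and collect the clearly positive population into complete medium. Rerun a small aliquot to check purity, and count viable cells after they have rested. Carry on with your normal protein and functional characterization of the sorted line. There is no reason to rebuild the donor or postpone Thursday.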